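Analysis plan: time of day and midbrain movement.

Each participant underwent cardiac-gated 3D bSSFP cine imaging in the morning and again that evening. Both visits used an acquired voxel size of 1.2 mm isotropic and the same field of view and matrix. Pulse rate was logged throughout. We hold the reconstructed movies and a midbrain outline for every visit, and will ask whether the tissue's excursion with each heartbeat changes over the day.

Movements much smaller than a voxel leave measurable intensity changes in cine images, which phase-based optical flow converts into displacement. This reliance on intensity may explain why estimates can run high with voxels above about 1.8 mm, even under equal matrices and physical smoothing. Both visits here were acquired at 1.2 mm, so we will use the standard paired analysis without a resolution adjustment.

Frames will be decomposed with a six-orientation complex steerable pyramid to obtain amplitude A and phase φ. After repeating the cycle five times, we will retain cardiac harmonics one to four of the phase change Δφ. Displacement u will minimize Σ W·A²(∇φ·u − Δφ)² across orientations, the two finest levels and a Gaussian window W with σ = 6 mm. Structures moving over 1.5 voxels will be masked, and movies will be screened for global flicker.

The endpoint will be evening minus morning peak apparent displacement in millimetres. We will report its mean and confidence interval alongside any change in pulse rate.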